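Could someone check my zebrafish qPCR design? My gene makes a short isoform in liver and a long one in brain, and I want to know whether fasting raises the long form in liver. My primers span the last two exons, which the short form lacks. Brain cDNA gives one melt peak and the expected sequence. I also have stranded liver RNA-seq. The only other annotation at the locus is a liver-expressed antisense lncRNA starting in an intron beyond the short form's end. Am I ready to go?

Best answer: Check that lncRNA's promoter first. It may fire both ways, making a sense RNA that splices an unannotated first exon onto your final exons. Your product would be identical from either template, so sequencing and strand-specific reverse transcription cannot distinguish them. Brain will look perfect if the promoter is silent there.

This happens at Trdn in mouse heart, but your locus needs its own test. In the liver reads, look for sense coverage resuming beside the promoter and a new exon joining the host. Treat every later exon as shared.

Unless you can rule that out, move your forward primer upstream of the promoter, in the host's direction. Amplify across a splice junction missing from the short isoform. A reverse primer in a host exon beyond the promoter also shows that transcription passed it.

For the old and new pairs, calculate Q = E^(brain Cq − liver Cq) at equal input, with E the per-cycle amplification factor. If the old pair gives a far higher Q, confirm the internal start by 5′ RACE.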